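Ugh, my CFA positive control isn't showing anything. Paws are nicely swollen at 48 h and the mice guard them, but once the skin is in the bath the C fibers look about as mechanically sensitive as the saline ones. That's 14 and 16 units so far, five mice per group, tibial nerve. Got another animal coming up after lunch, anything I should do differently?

For this afternoon, concentrate on firing to suprathreshold forces in fibers from the middle of the inflamed area. CFA sensitization in vitro often shows up as extra spikes during strong, sustained pressure, with little change in von Frey threshold. Mark the swollen region before dissection, then give ascending 10 second steps from about 5 to 150 mN, a minute apart. Record two minutes of baseline first, since guarding may reflect spontaneous activity. If you also need threshold, take the force at the first spike during a slow, feedback-controlled ramp, since a real drop can hide between neighboring filaments.

The next suspect is sampling. A mechanical search can pick up newly responsive, high-threshold fibers in CFA skin that dilute the effect, and repeated prodding fatigues C fibers. Search gently, or electrically if you can, and log mechanically insensitive units too. Any change needs matching saline animals.

Inflammatory mediators also wash out, so record promptly, ideally within two hours. Over lunch, plot your existing high-force spike counts against time in the bath and receptive field location. An effect confined to early or central units would tell you what to tighten.

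With 14 and 16 units, you could easily miss a moderate effect, so I'd plan on 25 to 30 per group from additional mice. CFA doesn't always give clear mechanical sensitization in this preparation, though. If your result stays flat, test fibers before and after inflammatory soup, including heat, which sensitizes more reliably than the mechanical response.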